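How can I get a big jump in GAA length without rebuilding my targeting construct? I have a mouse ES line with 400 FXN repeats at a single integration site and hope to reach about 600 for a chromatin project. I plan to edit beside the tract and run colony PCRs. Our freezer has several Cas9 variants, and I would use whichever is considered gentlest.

Take the ordinary wild-type Cas9 and make one cut 13 bp downstream. The gentle option, D10A, grows C9orf72 repeats but does not detectably grow this one. Cutting will not wreck your tract: around nine clones in ten retain their length, while a few percent pick up about 100–240 copies, a range that includes your target. Experience varies between labs, so confirm the rate in your line before a big run. Start with a plate of cut clones, go up to roughly 300 if needed, and keep those whose gains long reads confirm.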